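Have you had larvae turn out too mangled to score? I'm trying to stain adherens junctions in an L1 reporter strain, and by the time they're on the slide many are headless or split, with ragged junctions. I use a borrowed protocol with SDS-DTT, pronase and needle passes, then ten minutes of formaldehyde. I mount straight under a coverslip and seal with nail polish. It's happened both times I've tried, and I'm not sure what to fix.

Headless, split larvae are just what I'd expect from too much of that treatment. SDS-DTT, pronase and needle passes are how people dissociate L1s into cells, and doing that before fixation can let the junctions fall apart too. I'd drop all three and use freeze-cracking.

Wash the larvae free of bacteria, finishing in water, and put about 10 µL on a freshly coated poly-L-lysine slide. Add a coverslip with one edge overhanging and wick away liquid until the animals are just held. Freeze on a metal block on dry ice for at least ten minutes, flick off the coverslip and plunge straight into methanol at -20°C for five minutes, followed by cold acetone for five. Rehydrate in PBS with 0.1% Tween, block for 30 minutes and incubate with primary overnight at 4°C, then secondary for one to two hours at room temperature. MH27, against AJM-1, is a good positive control. Methanol can kill reporter fluorescence, so include anti-GFP if that's your tag. Prepare several slides, as only some animals crack well.

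Your mounting may be adding damage, because an unsupported coverslip can crush softened larvae. Use a thin agarose pad or roughly 20 µm spacer beads, and avoid pressing or sliding the coverslip while sealing. To see how much this matters, look at any leftover sample in an uncovered drop. Animals already broken there were damaged in the tube, while those that break only after covering are being squashed.

If your antibody needs formaldehyde, use the Finney-Ruvkun method, which fixes before opening the cuticle chemically. If you have to keep the borrowed protocol, omit the needle and compare a quarter, half and the full pronase time, choosing the shortest that lets antibody in. Strains can digest at very different rates, so the borrowed time may be too long for yours. Check a drop every few minutes and stop as soon as fragments and single cells begin to increase, or earlier if you need the heads.

And if the reporter itself marks the junctions, image some live L1s first, on a 3 to 5% agarose pad with 5 mM levamisole. That shows you what undamaged junctions look like, and may save you staining at all.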